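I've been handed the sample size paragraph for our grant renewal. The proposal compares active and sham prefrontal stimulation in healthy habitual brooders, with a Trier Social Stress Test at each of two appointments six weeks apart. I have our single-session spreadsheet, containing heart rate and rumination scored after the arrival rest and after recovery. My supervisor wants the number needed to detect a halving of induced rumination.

I can't assume there will be a second response to halve. Reliable increases over arrival scores may shrink to a few percent, with roughly a third of brooders ending reliably lower, although heart rate still responds. My simulations therefore need zero and negative second-session changes, and I'll cost single-exposure parallel groups as the preferred design.

Lower scores wouldn't prove reversal, since rumination can subside before stress begins. Our spreadsheet can't show that. I'll write in another rating immediately before the stressor and require checks against both baselines at each appointment.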